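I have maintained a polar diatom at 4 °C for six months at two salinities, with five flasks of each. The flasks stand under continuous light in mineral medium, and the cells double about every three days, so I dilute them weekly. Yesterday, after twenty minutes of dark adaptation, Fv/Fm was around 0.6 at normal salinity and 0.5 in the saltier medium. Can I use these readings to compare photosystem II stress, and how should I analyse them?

Yes, you can. Fv/Fm can mislead when long-stored cells retain variable fluorescence after electron transport has stopped. Yours keep doubling with light as their energy source, so they are evidently photosynthesising, and the ordinary comparison applies.

Calculate (Fm − Fo)/Fm from the blank-corrected maximum and minimum fluorescence for each flask. Treat flasks as replicates, compare salinities with Welch's t-test, and give the difference with its confidence interval. A clearly lower value in saltier medium indicates reduced maximum photosystem II efficiency, consistent with salt stress.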